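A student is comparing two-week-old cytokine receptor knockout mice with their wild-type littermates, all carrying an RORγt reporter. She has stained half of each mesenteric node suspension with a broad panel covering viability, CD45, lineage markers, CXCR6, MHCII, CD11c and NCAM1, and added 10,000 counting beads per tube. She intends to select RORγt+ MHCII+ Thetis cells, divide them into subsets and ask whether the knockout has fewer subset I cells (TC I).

**What would a quick count from her planned gate get wrong?**

It would omit roughly 40–50% of wild-type TC I, because their RORγt expression is too weak to register. The knockout might lose a different share, so dimmer cells could be mistaken for fewer cells. Doubling cannot correct that, and RORγt fate mapping misses most of the overlooked cells.

**How should she analyse the files?**

She should select live, single, CD45+, lineage-negative, CXCR6− cells, followed by MHCII-high and NCAM1+ cells, with no condition on RORγt. NCAM1 distinguishes TC I from conventional dendritic cells, and its cutoff comes from a fluorescence-minus-one tube. Each mouse's total is events in that gate × (10,000 ÷ beads acquired) ÷ 0.5.

**How can she tell whether the gate is working?**

Against a reporter-free control, about 50–60% of the wild-type gate should be reporter-positive. She should record both fractions beside every total. That benchmark has a narrow basis and may not hold in her knockout. AIRE staining would support the identity of the negative cells, and sequencing sorted cells would test it more firmly.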